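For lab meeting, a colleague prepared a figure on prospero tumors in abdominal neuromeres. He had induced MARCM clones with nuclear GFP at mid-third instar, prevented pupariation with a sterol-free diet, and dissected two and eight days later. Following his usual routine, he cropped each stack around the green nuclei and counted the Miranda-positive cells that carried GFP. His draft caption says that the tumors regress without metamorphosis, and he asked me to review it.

The caption is not yet supported. After so long a chase, many mutant neuroblasts are quiescent-like and retain Miranda without GFP, so his routine scores surviving cells as lost.

He should reopen the uncropped stacks with GFP switched off and count every contiguous cluster of extra Miranda-positive cells in full. Matched uninduced larvae will show which solitary neuroblasts to exclude and should lack clusters, a necessary check on this unvalidated rule. Stable totals with a smaller green share indicate label loss. If totals drop, he should test for death and differentiation.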